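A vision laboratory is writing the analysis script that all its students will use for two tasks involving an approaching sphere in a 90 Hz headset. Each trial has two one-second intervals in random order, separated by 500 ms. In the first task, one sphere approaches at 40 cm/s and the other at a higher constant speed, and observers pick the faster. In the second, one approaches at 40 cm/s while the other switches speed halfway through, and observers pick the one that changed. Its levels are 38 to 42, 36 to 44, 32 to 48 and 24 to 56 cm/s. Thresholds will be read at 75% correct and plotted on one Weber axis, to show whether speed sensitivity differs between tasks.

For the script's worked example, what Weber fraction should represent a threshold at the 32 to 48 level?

The obvious calculation takes the 16 cm/s step and divides by the starting speed to get 0.50, or by the mean to get 0.40. Either describes the stimulus. But the shared axis is meant to compare sensitivity, so I need an observer with unchanged speed sensitivity to land at the same value in both tasks. In the first, a threshold of 48 against 40 is 8/40, or 0.20.

What can that observer use in the second? Total distance is no help, since half a second each at 32 and 48 covers the same 40 cm as the standard. Interval order is random, so that gives nothing away either. However, widening the step does two things: it enlarges the change within the interval, and it moves each half away from the 40 cm/s comparison. Every listed change is an increase, so someone who never notices the switch can simply pick the sphere that ends faster. That is 48 against 40 again. A person judging final speed in both tasks would perform about equally, yet the full-step formulas would make them look two or two and a half times worse in the second.

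Does the shorter viewing time undo this? Each speed lasts only half a second, which makes it noisier, but there are two informative halves. In the first task, the halves differ from the standard by +8 and +8, and in the second by −8 and +8. With equal, independent noise in each half, adding the estimates in one task and subtracting them in the other gives the same signal relative to noise. So an observer using all the speed information also equates this level with 48 against 40. Real observers may blur the halves together or benefit from the abrupt transition, but those are the task differences the plot should reveal.

I would use 0.20, calculated as (48 − 40)/40, and define the axis for both tasks as the departure from the standard speed divided by that standard. I am confident that this is the appropriate scale for the comparison, although it does not establish which cue observers actually use.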